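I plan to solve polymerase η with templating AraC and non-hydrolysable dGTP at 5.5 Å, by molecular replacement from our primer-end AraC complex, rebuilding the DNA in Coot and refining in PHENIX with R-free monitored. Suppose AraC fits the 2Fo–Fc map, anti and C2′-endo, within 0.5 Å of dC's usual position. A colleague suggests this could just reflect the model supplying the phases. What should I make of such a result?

I first compare the scales. At 5.5 Å, I can place protein domains and a duplex, but bases stacked 3.4 Å apart merge. Changing sugar pucker moves a few atoms by roughly an ångström or less, and flipping cytosine between anti and syn rearranges atoms within much the same blob. Coordinate uncertainty is probably an ångström or more, exceeding the 0.5 Å agreement.

Then I count observations. A typical crystal of this size might give roughly 1,500 to 3,000 unique reflections, against more than 10,000 coordinates. Restraints and the starting model must supply the detail, and model-derived phases will return it in the 2Fo–Fc map. The search model has AraC elsewhere, but it still supplies the DNA path and templating position, while rebuilding supplies the pucker.

Could R-free catch a mistake? One nucleotide is about 0.5% of the scattering atoms, and its pucker affects only a few of those. With perhaps 100 to 200 test reflections, noise would swamp the change.

So I think your colleague is right: you would probably get this fit whether or not the conformation was correct. I'd report overall architecture and, if an omit map supports it, density consistent with an occupied templating site. Omitting AraC reduces bias but cannot restore missing resolution. Refining syn and C3′-endo alternatives will probably give equally good fits. To claim anti, C2′-endo and sub-ångström agreement with dC, I'd want data to roughly 2 to 2.5 Å or better, with clear omit density.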